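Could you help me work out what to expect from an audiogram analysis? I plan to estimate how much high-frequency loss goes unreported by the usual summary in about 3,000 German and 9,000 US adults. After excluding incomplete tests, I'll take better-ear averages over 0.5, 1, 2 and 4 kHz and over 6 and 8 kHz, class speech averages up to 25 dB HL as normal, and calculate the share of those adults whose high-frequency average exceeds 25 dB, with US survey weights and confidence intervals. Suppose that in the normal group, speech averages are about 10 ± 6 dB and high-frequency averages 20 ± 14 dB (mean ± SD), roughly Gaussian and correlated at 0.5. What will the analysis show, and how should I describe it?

The four-frequency average was devised to summarise hearing disability for speech. It represents the whole audiogram only when thresholds are fairly flat, whereas age and noise usually affect the highest frequencies first. General adult samples therefore lack that property, which is what this analysis measures. With a high-frequency mean of 20 dB and SD of 14 dB, the cutoff lies 0.36 SD above the mean, leaving about 36% beyond it.

One concern is that the lenient definition of normal creates the mismatch by admitting borderline listeners. However, only about 4% of this group have speech averages of 20–25 dB. At a correlation of 0.5, their expected high-frequency average is roughly 34 dB, and about three quarters exceed the cutoff. They contribute only about three of the 36 percentage points, and excluding them leaves roughly 34%. They would have to be many times more numerous to explain the finding.

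Measurement conventions matter slightly more. With 5 dB testing steps, a two-frequency average must reach 27.5 dB to exceed 25, which could bring the share to roughly 33%. Earphone calibration is also less secure at 6 kHz, where a 5 dB offset would move the share by six or seven points. This warrants care over small differences between the countries, but would leave the main result intact.

The analysis should show that roughly one third of adults with normal speech-frequency averages have elevated high-frequency thresholds. Each country should be reported separately, with the US interval reflecting weights, strata and clusters. Suitable wording is: "Among adults with a better-ear 0.5–4 kHz average of 25 dB HL or less, about one third had a better-ear 6–8 kHz average above 25 dB HL." This describes audiometric loss missed by the usual summary, without establishing symptoms or cause, and it omits loss confined to one ear.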